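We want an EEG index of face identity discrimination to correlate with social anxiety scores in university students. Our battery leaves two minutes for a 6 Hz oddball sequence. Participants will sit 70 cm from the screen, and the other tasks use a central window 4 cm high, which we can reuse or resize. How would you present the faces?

Reusing that window would let a layout made for other tasks set the scale of a rapid, demanding discrimination. Miniature images may not give up their distinguishing details in a single look. As the resulting signal shrinks, more of the variation between people is measurement noise, which pulls correlations towards zero.

Your window would hold a face of about 3°. The identity amplitudes would be weak, and you could miss a real association with anxiety.

At that height, two-minute recordings are so marginal that only about one adult in seven is significant at all five positions when fixation is varied over the face. Keeping the features close together does not evidently abolish fixation differences, either. Detection flattens out near 6.7°, so open the window enough for faces at least 8.2 cm tall. As you can afford just one fixation position, place it immediately below the nasion, at the top of the nose, treating that as a reasonable choice with limited support. Expect around six students in seven to reach significance, and retest the rest at other positions before calling them weak discriminators.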